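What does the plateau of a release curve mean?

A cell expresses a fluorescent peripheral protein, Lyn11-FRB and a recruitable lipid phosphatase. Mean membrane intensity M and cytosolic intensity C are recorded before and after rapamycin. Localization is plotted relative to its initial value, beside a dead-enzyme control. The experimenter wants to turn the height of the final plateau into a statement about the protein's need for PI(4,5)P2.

Define localization as L = 100 × M/(M + C). Even soluble protein contributes light at the cell edge, so free EGFP gives a floor, F.

Let the protein alone have localization B, and let its value with the Lyn11-FRB anchor be A. The recording starts at A, so complete release gives a plateau of 100 × F/A.

Suppose F is 12 and B is 48. With a harmless anchor, complete release leaves 25%. If the anchor lowers A to 16, complete release leaves 75%, which looks like resistance. The dead control reads 100 × A/A, or 100%, either way.

B appears in neither curve, so it must be measured separately. Compare raw L for protein alone, with anchor and with the entire system at matched expression, and measure F. The typical gap between A and B is unknown.

A high plateau also calls for a test that starts from B. Omit the anchor, express constitutive 5-phosphatase IV for some 14 hours, verify depletion, and compare with inactive enzyme and protein alone. Activity-specific loss supports direct or indirect dependence.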